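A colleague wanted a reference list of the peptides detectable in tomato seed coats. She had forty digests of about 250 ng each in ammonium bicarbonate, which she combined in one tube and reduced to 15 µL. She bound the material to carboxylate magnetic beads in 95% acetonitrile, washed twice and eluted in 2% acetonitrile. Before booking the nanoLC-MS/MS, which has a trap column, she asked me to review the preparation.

Her preparation is sound, and she should proceed. The question I considered was whether it needed a carrier. Digests cleaned individually at roughly 10–250 ng can lose an appreciable fraction of their peptides, particularly hydrophobic ones, probably to the surfaces they touch. Had she processed forty separate tubes, I would have recommended bringing each to 0.01–0.1% with a blend of polyethylene glycol sizes before binding.

However, she pooled first. Forty portions of 250 ng make about 10 µg, so the beads never met a nanogram sample. With that much peptide present, surfaces take proportionally little, and polyethylene glycol would not be expected to lengthen her list. The usual 300 µg of beads also covers this load without adjustment.

She can finish in the normal way by centrifuging the eluate for 10 minutes at 20,000 × g, then concentrating and acidifying the supernatant. She should inject her customary column load and give the chromatogram its routine inspection. Nothing here calls for repeating the clean-up.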